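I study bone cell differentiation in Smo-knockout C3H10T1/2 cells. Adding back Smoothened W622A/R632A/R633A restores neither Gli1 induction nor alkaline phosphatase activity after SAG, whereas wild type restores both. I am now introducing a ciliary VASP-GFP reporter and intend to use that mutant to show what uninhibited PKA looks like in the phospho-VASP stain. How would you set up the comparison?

Expect that mutant to stain weakly, because it can suppress the reporter without activating transcription. Use knockout cells for your uninhibited reference, and add A635S for impaired suppression. A635S is built to change the pseudosubstrate into a substrate, and its signal may remain below the knockout's.

Treat all four lines with SAG and then submaximal forskolin, keeping ciliary Smoothened levels equal. Measure background-subtracted phospho-VASP/GFP and Gli1 separately, inferring neither from the other. Reports are few and mixed, so test whether this ranking holds in your cells.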